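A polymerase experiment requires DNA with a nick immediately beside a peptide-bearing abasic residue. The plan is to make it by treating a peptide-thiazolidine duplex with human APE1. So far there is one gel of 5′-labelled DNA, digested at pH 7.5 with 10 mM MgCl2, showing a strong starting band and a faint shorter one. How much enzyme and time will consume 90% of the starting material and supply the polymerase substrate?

Begin with the routes to that shorter band. The adduct can be incised directly, with rate constant ki, or revert to an AP site, with rate constant kr. APE1 rapidly cuts AP sites, including any present initially. Every route gives the same 5′-labelled product, so the faint band cannot establish ki.

The adduct itself obeys dA/dt = −(ki + kr)A. If f is its share of lane signal divided by its initial share, then ln f = −kt, where k = ki + kr. The half-life is 0.693/k, and the time to 90% loss is 2.3/k.

Only the fraction ki/k of that loss retains the peptide. In the present buffer, ki is tiny even with micromolar APE1, so waiting mostly allows reversion. Lowering magnesium raises ki most, and lowering pH helps further. The measurement follows from this.

1. Anneal 60 fmol of labelled strand with 200 fmol of complement per 10 µl, for ten minutes at 4°C just before use, because duplexes revert faster.
2. Compare your buffer with 30 mM HEPES-NaOH pH 6.8 and 0.1 mM MgCl2, allowing for carried-over EDTA. Include 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA in both.
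3. Titrate 0.1–600 nM APE1 at 30°C, sample over 40 minutes, and measure f by 20% urea-PAGE. Expect saturation near 20 nM, beyond which only time helps.
4. Estimate kr without enzyme, and check against APE1 with 10 mM EDTA replacing magnesium. Include AP and lesion-free duplexes.
5. Fit fast and slow phases separately. If they meet at five minutes, t90 = 5 + ln[f(5)/0.1]/kslow. Taking f(5) as 0.7 and kslow as 0.04 per minute gives nearly an hour.
6. Repeat with a 3′ label. The desired fragment carries the peptide and runs more slowly than the AP product.

That hour is extrapolated from rates for one short peptide in one sequence, so verify the endpoint before adding polymerase.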